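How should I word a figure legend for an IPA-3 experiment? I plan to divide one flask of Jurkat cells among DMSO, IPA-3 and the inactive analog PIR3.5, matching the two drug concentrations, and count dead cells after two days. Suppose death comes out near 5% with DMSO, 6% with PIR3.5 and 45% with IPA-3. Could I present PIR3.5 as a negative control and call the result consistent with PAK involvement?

Yes. PIR3.5 becomes misleading when it kills cells itself, as in HL-60, where 20 μM for 48 hours kills about 90%, against about 30% for IPA-3. Such death can neither be subtracted nor taken as evidence that IPA-3 acts off-target.

In your example, the analog sits beside vehicle in the same culture under the same conditions, so it is a usable control. "Consistent with" is the right strength, since an analog comparison cannot prove PAK dependence. Plot all three groups and use your proposed wording.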